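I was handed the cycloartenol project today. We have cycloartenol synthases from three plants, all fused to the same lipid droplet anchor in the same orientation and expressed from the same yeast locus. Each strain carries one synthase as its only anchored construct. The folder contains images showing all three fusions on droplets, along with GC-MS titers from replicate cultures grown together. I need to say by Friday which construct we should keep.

Most people would rank the mean titers, and I see no reason to do otherwise. I would hesitate if several anchored enzymes shared a cell, because they can apparently crowd one another off the droplets and yield less than the best alone. Reports on that are mixed, so I would check any such combination against its best single fusion. But these synthases sit in separate strains and cannot compete with one another. I will compare the means with their confidence intervals and keep the highest producer, noting any ties.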